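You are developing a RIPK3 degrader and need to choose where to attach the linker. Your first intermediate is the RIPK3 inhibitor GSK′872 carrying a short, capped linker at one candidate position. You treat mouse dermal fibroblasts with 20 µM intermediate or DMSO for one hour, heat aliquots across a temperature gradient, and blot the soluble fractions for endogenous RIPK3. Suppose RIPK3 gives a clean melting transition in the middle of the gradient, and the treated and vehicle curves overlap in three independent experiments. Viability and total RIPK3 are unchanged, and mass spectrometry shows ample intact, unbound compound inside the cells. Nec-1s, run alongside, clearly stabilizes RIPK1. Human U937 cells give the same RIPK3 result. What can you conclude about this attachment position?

The intermediate leaves the RIPK3 melting curve unchanged in three experiments. To blame the attachment position, I need grounds to believe that binding would have moved that curve.

Several ordinary explanations look weak. The linker and cap could alter permeability or sequestration, but ample intact, free compound is inside the cells. This inhibitor class can promote RIPK3-dependent apoptosis, yet viability and total protein are unchanged. DMSO can affect protein stability, but it is present in both arms. The transition lies in the middle of the gradient, leaving room to see a shift, and the U937 result argues against a peculiarity of mouse protein.

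Nec-1s shows that the heating, fractionation and blotting can reveal stabilization. However, it does so for another ligand on another protein, and says nothing about how RIPK3 responds to occupancy by this scaffold.

Heating also changes binding equilibria, so a ligand bound at 37 °C may contribute little at the melting temperature. Collecting the soluble fraction reports aggregation, which need not follow unfolding of the kinase domain. Full-length RIPK3 has an interaction motif that drives assembly, as well as chaperone partners, and these could govern when it leaves solution. An occupied kinase could therefore give exactly the same clean curve as an empty one.

What is missing is unmodified GSK′872 in this assay. Without it, a linker that abolishes binding and a scaffold that binds without shifting RIPK3 predict the same observation. More replicates or cell lines would not separate them.

I conclude that the position remains untested, and I would not abandon it on this result. The next experiment is the parent beside the intermediate at 20 µM under identical conditions. A clear shift with the parent alone would count against this linker at this position, whereas no shift with the parent would mean that this assay cannot judge the chemistry. I am sure that the present data do not establish lost binding, and they give no assurance that binding survives.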